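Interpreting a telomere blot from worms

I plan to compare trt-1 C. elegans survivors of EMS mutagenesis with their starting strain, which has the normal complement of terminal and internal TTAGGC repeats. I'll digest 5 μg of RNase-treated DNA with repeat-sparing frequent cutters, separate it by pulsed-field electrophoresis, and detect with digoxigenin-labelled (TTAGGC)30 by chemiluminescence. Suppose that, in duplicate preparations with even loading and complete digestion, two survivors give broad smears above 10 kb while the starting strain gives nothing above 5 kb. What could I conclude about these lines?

I start with what survives the digest. Frequent cutters reduce ordinary DNA to small pieces but spare TTAGGC arrays, so signal above 10 kb implies long, repeat-containing stretches without restriction sites. Undigested DNA or overloading could mimic that, but complete digestion and even loading in duplicate preparations deal with both.

My next thought is that the probe cannot tell a chromosome end from an internal repeat, and C. elegans has many internal ones. To mislead me, those would have to yield fragments above 10 kb. Yet the starting strain carries the same internal repeats and shows nothing above 5 kb. EMS might destroy an occasional flanking site, but with frequent cutters that would usually add only a few hundred bases. A fixed internal fragment would also give a discrete band, whereas I am seeing broad smears. Massive, unstable expansion of internal arrays in both survivors is conceivable, but much less likely than changes at the ends, where telomerase loss imposes the selection.

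I also wonder about end-to-end fusions, which occur in trt-1 worms. These generally follow telomere erosion and give discrete junction fragments with little repeat sequence, so they would not explain a large, heterogeneous gain in length.

I would conclude that both survivors have acquired long, heterogeneous telomeres relative to the starting strain. Provided they retain the inactivating trt-1 allele, that is good evidence of telomerase-independent maintenance, consistent with alternative lengthening of telomeres. The blot would not establish recombination as the mechanism, identify a causal EMS mutation, or show that every end is long. Sensitivity to BAL-31 before restriction digestion would directly confirm the terminal location, but I would expect it to support this reading.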